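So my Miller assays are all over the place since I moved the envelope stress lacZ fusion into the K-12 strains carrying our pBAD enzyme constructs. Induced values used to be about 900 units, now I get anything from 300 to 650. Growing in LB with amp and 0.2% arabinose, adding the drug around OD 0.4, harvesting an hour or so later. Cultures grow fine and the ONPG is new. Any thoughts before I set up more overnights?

My best bet for the scatter is timing. "Around 0.4" and "an hour or so" leave room for big differences, because LacZ is still accumulating while the cells are leaving exponential growth in LB. Dilute overnights at least 1:200, add arabinose at a fixed point, add the drug at a measured OD of 0.2 to 0.3, and harvest onto ice at exactly 60 minutes. The lower average may be a separate issue, since 900 units came from a different strain.

Next I'd suspect uneven enzyme expression. Ampicillin is quickly destroyed in overnights, letting cells that lose the plasmid take over, and strains that can catabolize arabinose gradually use up the inducer. Start from fresh colonies, use 100 µg/mL carbenicillin, and add 0.2% glucose to the overnights to keep pBAD off, washing it out before diluting. Plating at harvest with and without antibiotic will reveal plasmid loss. Check the genotype too, since an ara deletion strain such as BW25113 gives steadier induction, and a native lacZ would add background.

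The enzymes could also really be dampening the response, especially if the values sort by construct. To separate these possibilities, run the original reporter strain, the new host with empty pBAD, and one enzyme strain on the same day, three colonies each, with and without arabinose and drug. If empty vector is also low, look to the host or the plasmid and selection. If only the induced enzyme strain drops, it's an expression effect, and a catalytically dead version will distinguish activity from burden. If the original strain is low too, make fresh drug stock.

Assay one culture in triplicate as well. If those tubes disagree by more than about 10%, standardize the chloroform and SDS vortexing, use Z buffer with fresh mercaptoethanol, and spin out debris before reading. At these activities, use less culture so the yellow takes at least ten minutes to develop. Should the cultures still vary, sample at 30, 60 and 90 minutes to find a steadier window.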